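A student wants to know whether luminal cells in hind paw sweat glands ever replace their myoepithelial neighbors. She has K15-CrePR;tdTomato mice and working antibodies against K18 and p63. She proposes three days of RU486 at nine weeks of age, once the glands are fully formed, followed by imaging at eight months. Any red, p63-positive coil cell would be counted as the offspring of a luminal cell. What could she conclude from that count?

The nine-week induction age determines what the count means. Cre permanently marks cells in which the promoter is active during dosing, and in adult coils that includes both layers. Red myoepithelial cells at the endpoint therefore have three possible sources:

M = D + L + C.

Here D represents directly labeled myoepithelial cells and their progeny, L represents leaky recombination, and C represents conversion from luminal cells. M approximates C only when D and L are small.

Waiting will not remove D, because myoepithelial cells persist for months. Even a two-day adult pulse marks them. What she can change is the induction age, since K15 appears luminal-selective while glands are forming.

It follows that she should dose daily on postnatal days 5–9, then wait until eight months. Findings across labs are inconsistent, so she must verify at day 22 that red myoepithelial cells divided by all red coil cells is near zero, with luminal labeling clearly above vehicle background. Separately housed, age-matched vehicle controls estimate L. Only an endpoint excess beyond D and L supports conversion.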